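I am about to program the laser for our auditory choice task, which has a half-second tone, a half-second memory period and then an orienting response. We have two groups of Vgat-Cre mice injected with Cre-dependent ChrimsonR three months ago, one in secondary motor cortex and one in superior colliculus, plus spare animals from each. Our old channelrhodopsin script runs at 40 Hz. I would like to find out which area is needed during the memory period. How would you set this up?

Change the frequency first. At 40 Hz, cortex may remain inhibited into the response, and you could mistake impaired orienting for impaired memory. Fast opsin kinetics do not guarantee fast network recovery, and you should not count on a taper to cure this.

Try 10 Hz in cortex and 20 Hz in colliculus, where slower trains can leave residual firing. Use 635 nm, 2 ms pulses and 2 mW at the end of the patch cable. These figures have little replication behind them, so put an optrode in your spare mice while they are awake.

In each area, run half-second trains at 5, 10, 20 and 40 Hz, roughly 20 apiece, with a 4 s baseline and several seconds afterward. For units that are inhibited, divide firing during the train by baseline firing and subtract from one. Take the slowest rate giving almost total suppression, and confirm that activity returns within a small fraction of the response window. If none passes both tests, adjust power and pulse width.

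When interpreting the collicular group, remember that its GABAergic projection neurons may also inhibit distant targets.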